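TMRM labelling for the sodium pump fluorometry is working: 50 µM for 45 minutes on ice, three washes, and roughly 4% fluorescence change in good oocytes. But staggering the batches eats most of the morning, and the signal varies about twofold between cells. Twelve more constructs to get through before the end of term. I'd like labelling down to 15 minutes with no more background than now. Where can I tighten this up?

I'd first try the same 50 µM on ice for just 15 minutes. Your present exposure is generous for an accessible cysteine, so the last half hour may mostly be adding background.

1. Run one comparison using oocytes from the same frog: your current protocol, 50 µM for 15 minutes on ice, and 10 µM for 10 minutes at room temperature. Use about six expressing oocytes per condition, plus a few expressing the pump without the introduced cysteine to measure background. Compare absolute fluorescence change as well as percentage.

2. Keep the cold condition if it matches your current signal. Room temperature speeds the reaction but allows more dye uptake. If both fall short, try 150 µM for 15 minutes on ice, which preserves concentration multiplied by time, and recheck background.

3. Dilute the dye from a dry DMSO aliquot just before use, since maleimides hydrolyse. Stay near pH 7.4, keep DMSO below 1%, and retain all three washes.

4. Cut the staggering by labelling a morning's oocytes together, one construct per well, and holding them washed, cold and dark. Compare early and late cells once to confirm that the signal holds. If you sodium load, do that in parallel too.

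5. If background rises, block native surface thiols with a nonfluorescent, impermeant maleimide before the new pumps reach the surface, then allow expression and label as usual.

Twofold variation is ordinary for oocytes and probably reflects expression. Plot absolute fluorescence change against pump current or ouabain-sensitive charge movement. If they track each other, normalise each cell to its own maximum for comparisons of voltage dependence. If not, check focus and always image the dark animal pole, where autofluorescence is lower.

Some of the twelve constructs may label more slowly, so include your current one as a reference each day, and give any weak construct the full 45 minutes before writing it off.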